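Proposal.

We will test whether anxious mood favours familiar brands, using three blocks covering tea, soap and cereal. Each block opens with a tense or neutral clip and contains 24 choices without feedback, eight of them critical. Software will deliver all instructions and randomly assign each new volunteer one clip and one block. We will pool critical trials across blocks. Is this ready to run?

Review. Experimenters' expectations might seem a danger, but the software gives every instruction, leaving them little opening to steer anyone.

I looked harder at the pooling of three separately induced blocks. A challenge often achieves less once it has been met before. When the same people watch successive mood clips, their ratings can keep shifting while the effect on their choices wanes, and an even spread of critical trials may sacrifice a third to a half of it.

That decline across blocks needs someone to undergo a second induction. Your volunteers each see one clip and make 24 choices, so the cereal block is as much a first exposure as the tea block. Keep eight critical trials in each, pool them with product category in the model, and run the study as written.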